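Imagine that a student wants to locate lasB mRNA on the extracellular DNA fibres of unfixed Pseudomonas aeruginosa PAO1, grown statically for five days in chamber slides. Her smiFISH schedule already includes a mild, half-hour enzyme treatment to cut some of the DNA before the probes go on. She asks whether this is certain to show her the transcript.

Start from what makes a fibre fluoresce: probes must bind along it. In these biofilms, lasB probes leave intact fibres dark but label partly digested ones. It follows that she should use 0.1 mg/mL DNase I for 30 minutes at 37°C, and can expect roughly fivefold brighter signal with the fibres still visible.

Probes, however, can pair with either RNA or single-stranded DNA. Uncovered mRNA is the likelier target, but brightness alone cannot prove that. She should therefore proceed, add a digested sample with sense-strand probes, and report mRNA only if antisense labelling is clearly stronger.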